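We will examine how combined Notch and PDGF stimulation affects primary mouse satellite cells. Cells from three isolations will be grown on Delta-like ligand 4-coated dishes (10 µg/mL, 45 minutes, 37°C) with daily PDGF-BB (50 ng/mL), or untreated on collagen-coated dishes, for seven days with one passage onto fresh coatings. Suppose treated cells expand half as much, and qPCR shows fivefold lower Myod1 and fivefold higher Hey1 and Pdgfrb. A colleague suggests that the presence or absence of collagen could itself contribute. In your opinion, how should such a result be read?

Let's trace what the cells encounter. Adsorbed DLL4 activates Notch, which induces Hey1, represses Myod1 and can raise Pdgfrb, so the pattern fits. Detachment with EDTA can briefly activate Notch too, but both groups are passaged, and that pulse should fade within about a day.

Collagen also provides attachment, and our treated dishes lack it. Could that explain everything? Assuming ordinary serum-containing medium, fibronectin and vitronectin will adsorb to both surfaces and narrow the difference. Halved expansion is only one lost doubling in a week, so poorer attachment at two platings could contribute appreciably. But we have little reason to expect missing collagen to raise Hey1 fivefold while lowering Myod1 fivefold.

We should also consider selection, because plastic favours fibroblast attachment and PDGF-BB stimulates fibroblast growth. That could raise Pdgfrb and dilute Myod1. However, dilution alone would require roughly 80% non-myogenic cells, with myogenic yield falling tenfold. From reasonably pure isolations, that would be a conspicuous takeover, and it explains Hey1 less directly than the ligand we supplied. Pax7 and PDGFRα staining would readily reveal it.

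We would therefore read this as a real response to the combined treatment, with Notch activation, reduced myogenic activation and increased expression of a perivascular-associated receptor. Collagen is unlikely to account for that signature, though it may affect the size of the growth difference. An untreated arm on control-protein-coated plastic would measure its share. These three transcripts don't establish conversion to pericytes or separate the contributions of DLL4 and PDGF-BB.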